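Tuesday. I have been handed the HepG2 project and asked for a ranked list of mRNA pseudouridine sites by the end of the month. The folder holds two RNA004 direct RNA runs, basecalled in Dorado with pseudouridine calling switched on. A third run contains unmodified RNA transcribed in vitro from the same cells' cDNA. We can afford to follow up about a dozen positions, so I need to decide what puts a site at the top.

My instinct is to demand U-to-C miscalls, but RNA004 often barely shows them, even at fully modified sites. I would lose real positions. Nor will I count C calls as modified, since they could be variants or mismapping.

I will calculate modified/(modified + canonical) among reference-matching reads, subtract the same 9-mer's false-positive rate in our identically processed unmodified run, and rank sites reaching 20% with at least 20 such reads. Only independently supported sites get labelled high confidence.

Other labs report mixed results, so I should check this using matched modified and unmodified oligonucleotides.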